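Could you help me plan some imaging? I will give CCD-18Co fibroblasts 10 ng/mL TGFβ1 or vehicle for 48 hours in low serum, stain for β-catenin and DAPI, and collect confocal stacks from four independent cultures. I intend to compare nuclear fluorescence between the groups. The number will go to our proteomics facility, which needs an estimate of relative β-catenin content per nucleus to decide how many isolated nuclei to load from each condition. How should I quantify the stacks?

Measure nuclear fluorescence as you intend. That readout causes trouble when it is taken as evidence of canonical Wnt activation, because in these cells TGFβ can raise β-catenin in both nucleus and cytoplasm without turning on Wnt transcription. Labs differ on that response, so anyone claiming activation should check their own cells with the nuclear:cytoplasmic ratio and AXIN2 mRNA. Your facility, however, needs to know how much protein a nucleus holds, and that protein counts whether or not it drives transcription.

1. Stain both groups together, including secondary-only controls, and image at identical settings without saturating pixels.
2. Outline each nucleus through the stack using DAPI.
3. Subtract the secondary-only nuclear background from the mean nuclear β-catenin signal.
4. Multiply by nuclear volume, since you want content per nucleus.
5. Average within each culture, then divide the TGFβ value by its matched vehicle value.

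Dividing by cytoplasmic signal could cancel the very increase you need to estimate. Send the facility the nuclear fold change and its spread across the four cultures.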